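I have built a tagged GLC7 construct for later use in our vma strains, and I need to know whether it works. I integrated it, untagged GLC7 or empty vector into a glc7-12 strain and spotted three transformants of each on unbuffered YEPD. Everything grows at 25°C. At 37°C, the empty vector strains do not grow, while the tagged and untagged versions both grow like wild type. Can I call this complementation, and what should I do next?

Yes, you can. Growth of glc7-12 at 37°C would be ambiguous on the pH 5 buffered YEPD commonly used for vma strains, because that medium lets the mutant grow without any rescuing gene. You used unbuffered plates, and your empty vector control fails on them, so the growth can be credited to your construct.

I would finish the validation in the usual way.

1. Photograph both plates and record the medium, temperatures and incubation time.
2. Compare tagged and untagged strains at the most dilute spots, where a modest defect from the tag is easiest to see.
3. Confirm correct integration by PCR, and check copy number, since extra copies could compensate for a partly active protein.
4. Blot for the tag to make sure the fusion is full length, because cleavage could release untagged Glc7.
5. Freeze two verified transformants and proceed with your crosses.

Report that the tagged protein complements the growth defect of glc7-12 at 37°C. If your later work relies on one particular activity of Glc7, assay that activity directly.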